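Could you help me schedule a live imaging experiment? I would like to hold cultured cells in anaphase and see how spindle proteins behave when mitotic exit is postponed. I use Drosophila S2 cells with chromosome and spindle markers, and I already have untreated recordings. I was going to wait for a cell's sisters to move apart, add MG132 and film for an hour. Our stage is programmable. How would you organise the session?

S2 cells respond to MG132 so slowly that it has to be in the dish about 30–60 minutes before the sisters move apart. Added on your cue, it would let cyclin B disappear and the cell finish mitosis. That cue works in human U2OS and RPE1 cells. Slow uptake may explain the difference, though this is untested. You cannot tell which cell will divide that far ahead, so treat many and choose later.

1. Save the positions of plenty of metaphase cells before adding any drug. Do not seek out those that look ready to separate, because they will probably escape.

2. Take one baseline pass. Allowing about five minutes per pass lets you cover many positions.

3. Add MG132 to 20 µM straight away, log the time and do not wash it out.

4. Keep visiting all positions for an hour or more. Expect the earliest anaphases to finish normally, and do not abandon the dish because of them.

5. Select the cells whose anaphase starts roughly 30–60 minutes after dosing. Any still in metaphase beyond that are likely to remain stuck.

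6. Increase the frame rate on your selection if needed. Reserve at least two hours from addition to capture an hour of arrest.

7. Check for chromatids that remain separate and condensed, with no nuclei forming, long after untreated cells have finished. In a test dish, 10 µM RO-3306 given 30–60 minutes into the arrest should release cells almost at once.

8. Judge cells from their complete recordings, and measure the midzone only before any return to a metaphase-like layout. Compare with your untreated movies, since held cells retain Cdk1 activity.

The timing comes from few cells at a single dose, and I cannot promise a yield. Use your first session to graph outcome against minutes from dosing to onset, then adjust your selection accordingly.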